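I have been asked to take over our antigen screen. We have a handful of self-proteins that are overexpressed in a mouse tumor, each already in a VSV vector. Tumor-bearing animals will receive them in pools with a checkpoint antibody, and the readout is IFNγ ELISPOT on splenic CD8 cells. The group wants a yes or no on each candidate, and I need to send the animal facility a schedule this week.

First, I will put the harvest that decides each verdict about 30 days after the last dose. My instinct was to catch the antiviral peak at days 7 to 10, but a self-antigen response can climb while the antiviral one would be fading. With each vector diluted in a pool, I could see nothing at day 10 and throw away a good antigen. An early cohort can show me the trend, but it cannot eliminate anything.

That means my controls have to last. I will check our survival curves, start treatment early enough, assign harvest dates beforehand, and log every death, since strong responders tend to survive and inflate late averages.

Both dates need an antibody-only group and an irrelevant-vector group matched for total dose and antibody. I will hold the dose per vector equal across candidates and keep those whose background-subtracted, antigen-specific counts exceed their same-day vector controls. Pool negatives get an individual retest at full dose.

Support for this timing is limited, so if my counts are marginal but climbing, I will sample later still.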